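A veterinary parasitologist would reasonably trust two PCR assays that find the same cat-adapted Giardia in a sample. Both can nevertheless overlook a second type capable of infecting people, probably because they preferentially copy the same part of the mixture.

A biochemist may equally trust two antibodies that light up one blot band. If they recognize overlapping regions, both may be binding an unrelated protein, which verified depletion of the target would help expose. Tests with a common blind spot count as scarcely more than one.

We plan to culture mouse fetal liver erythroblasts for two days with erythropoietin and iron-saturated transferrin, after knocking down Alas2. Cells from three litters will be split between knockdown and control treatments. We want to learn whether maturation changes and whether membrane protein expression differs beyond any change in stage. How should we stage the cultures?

Paired surface markers would be our two assays, and disrupted heme synthesis could compromise both. In human ALAS2-mutant erythroblasts, CD71 and CD49d can both diminish while the cells look less mature, possibly because iron accumulates. In mouse cells this is only a suspicion, but it would disguise a delay as an advance.

To settle it, compare flow results with blinded May-Grünwald-Giemsa cytospins, following nuclear condensation and size if they conflict. Restage after rescue with 5-aminolevulinic acid, titrating around the 1 mM used for human cells. Unless the markers prove valid, control expression measurements with an earlier harvest instead of sorting. Sample controls at several times, and select one whose morphology is no more mature than the knockdown's.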